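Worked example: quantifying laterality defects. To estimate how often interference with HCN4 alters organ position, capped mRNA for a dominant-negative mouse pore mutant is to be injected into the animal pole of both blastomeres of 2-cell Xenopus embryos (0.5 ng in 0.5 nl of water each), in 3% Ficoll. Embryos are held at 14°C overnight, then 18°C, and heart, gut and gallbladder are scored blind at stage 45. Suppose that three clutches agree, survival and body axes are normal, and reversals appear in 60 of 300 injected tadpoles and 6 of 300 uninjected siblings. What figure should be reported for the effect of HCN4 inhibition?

Reversals occur in 60/300, or 20%, of injected tadpoles and 6/300, or 2%, of siblings. Could the injection itself explain the gap, given that the controls were uninjected? It would have to raise the background tenfold while sparing survival and body axes. That is implausible for a tiny volume and a routine mRNA dose delivered at the animal pole. Both groups share the cool incubation, and the clutches agree, so subtracting the background is reasonable. The binomial standard error of the difference is about 2.5 points.

Report that dominant-negative HCN4 increased organ reversals from 2% to 20%, **an excess of 18 percentage points** (95% confidence interval roughly 13–23).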